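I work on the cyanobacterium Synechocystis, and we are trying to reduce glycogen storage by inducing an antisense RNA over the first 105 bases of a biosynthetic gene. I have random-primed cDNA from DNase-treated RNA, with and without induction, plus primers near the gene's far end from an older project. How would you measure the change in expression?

Make your main assay span the antisense boundary, with one primer near +20 and the other near +185. Your existing pair might show no change, since distant RNA can survive when the paired site is destroyed. Placing both primers within the first 105 bases would pick up the antisense construct too.

Normalize each assay to a stable reference and compare induced with uninduced cells. Experience across labs is mixed, and your organism may clear the whole transcript, so run both pairs and report them separately. A fall in only the spanning product indicates local loss.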